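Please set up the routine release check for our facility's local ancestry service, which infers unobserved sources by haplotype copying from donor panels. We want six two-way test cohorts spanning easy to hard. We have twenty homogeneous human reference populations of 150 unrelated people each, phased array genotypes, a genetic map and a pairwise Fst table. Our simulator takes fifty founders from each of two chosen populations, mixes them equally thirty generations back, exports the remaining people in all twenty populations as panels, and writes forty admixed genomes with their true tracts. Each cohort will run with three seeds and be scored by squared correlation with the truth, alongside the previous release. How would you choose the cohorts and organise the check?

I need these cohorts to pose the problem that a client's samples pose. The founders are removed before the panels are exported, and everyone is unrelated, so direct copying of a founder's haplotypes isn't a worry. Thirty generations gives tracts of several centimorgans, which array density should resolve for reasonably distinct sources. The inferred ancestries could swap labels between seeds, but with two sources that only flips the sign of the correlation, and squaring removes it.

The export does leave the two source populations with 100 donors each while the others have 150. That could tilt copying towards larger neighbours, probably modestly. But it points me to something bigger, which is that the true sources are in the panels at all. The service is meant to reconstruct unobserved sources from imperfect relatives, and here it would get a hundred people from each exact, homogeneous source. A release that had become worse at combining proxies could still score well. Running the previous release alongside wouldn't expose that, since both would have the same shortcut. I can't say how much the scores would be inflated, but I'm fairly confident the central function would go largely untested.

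Does that gap stop this check from answering the question it was set? We want to know whether a new release does worse than the last on the same graded problems. The program still has to learn which panels represent each ancestry and place the tract boundaries, and we have the truth to score it against. Performance with poor proxies is a separate question, and I'll state in the report that these scores don't measure it.

For grading the problems, the matched panels help. Every source is equally well represented, and every cohort has the same founder numbers, equal mixture and thirty generations. With those held steady, more divergent sources should be easier to tell apart.

I'll therefore use the simulator unchanged and take two high-Fst, two intermediate and two low-Fst pairs. Each release will run on identical genomes and panels with three seeds. I'll tabulate squared correlation by cohort and follow up any loss larger than the spread between seeds.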